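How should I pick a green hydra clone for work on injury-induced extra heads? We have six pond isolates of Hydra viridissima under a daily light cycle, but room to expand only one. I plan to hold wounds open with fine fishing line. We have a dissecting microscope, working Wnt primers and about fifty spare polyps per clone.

Best answer. Your equipment lets you judge either the onset of the response or its product. Judging the onset tends to give false winners, since preliminary events can run normally in tissue that cannot finish the job. People studying worm gut development encounter this when nuclei move into rotated positions while the cells around them stay put.

For you, the risk is expanding a clone with excellent Wnt induction and no extra heads. Among standard Hydra vulgaris strains, Basel, 105 and AEP all turn on Wnt genes after prolonged impalement, yet AEP alone fails to make ectopic oral structures. Similar variation among your green clones is only a suspicion, which a pilot can settle.

Remove head and foot, immediately pass the line across the mid-column, and leave it for 12 hours. Count ectopic tentacles on day four, and again later in case your species is slower. Include impaled intact animals, and borrow Basel as a positive control. If you try lengthwise threading for aboral heads, compare animals with and without removal of the oral half at 12 hours, since that regenerating end suppresses them in responsive laboratory animals. Expand the clone that most reliably grows ectopic structures.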